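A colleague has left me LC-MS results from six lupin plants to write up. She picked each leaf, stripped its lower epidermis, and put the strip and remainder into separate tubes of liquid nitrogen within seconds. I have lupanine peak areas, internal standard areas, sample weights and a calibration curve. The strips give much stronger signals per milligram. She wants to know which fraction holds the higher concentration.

Peels become unreliable when they sit in medium, where lupin epidermis can lose most of its alkaloids. These went straight into nitrogen, so they represent what the leaf held at picking. Locating synthesis would call for labeling intact leaves before peeling, but she is asking only about concentration.

I will convert the peak ratios with her calibration curve, divide by sample weight and compare the fractions in pairs by plant. If the difference holds, I will report that lupanine is more concentrated in the lower epidermis than in the remainder, which includes the upper epidermis.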